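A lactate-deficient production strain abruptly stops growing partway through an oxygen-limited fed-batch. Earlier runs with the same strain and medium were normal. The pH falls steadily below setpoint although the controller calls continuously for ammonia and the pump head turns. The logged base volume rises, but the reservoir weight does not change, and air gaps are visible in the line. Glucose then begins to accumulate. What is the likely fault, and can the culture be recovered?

Ammonia is not reaching the vessel, and acidification has stalled growth. The logged volume only counts pump movement, so trust the balance. The likeliest fault is a loose or cracked suction connection, or a dip tube above the liquid. Next come worn or badly seated pump tubing, then a blocked inlet or reservoir vent.

Pause the glucose feed and base pump, and take a sample for offline pH, glucose and acids. With eye protection and ventilation, check the dip tube and vent, tighten connections and replace suspect tubing aseptically. Prime into a sterile waste bottle until the bubbles clear and the reservoir weight falls. If that fails, use a spare line or add base in small portions through the septum.

Return to pH 7 over 30 to 60 minutes, resetting the controller's integral term or capping its output so that it does not overshoot. Resume feeding at half rate once the excess glucose is being consumed.

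Recovery is likely after a few hours at around pH 6, but doubtful after many hours near 5 or below, particularly with acetate present. Look for renewed CO2 output and base demand within a few hours, and restart if neither has returned by the next day. Exclude even a recovered run from strict comparisons, and add a low-pH alarm before the next.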